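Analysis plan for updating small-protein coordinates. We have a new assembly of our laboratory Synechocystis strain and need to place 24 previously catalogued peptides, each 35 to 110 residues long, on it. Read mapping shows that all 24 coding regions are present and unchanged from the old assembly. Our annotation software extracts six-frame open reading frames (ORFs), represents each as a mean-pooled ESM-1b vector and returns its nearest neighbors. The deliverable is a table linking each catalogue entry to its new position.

We will keep the software's usual cosine ranking. That ranking becomes a concern when a short peptide must be found through distant relatives among tens of thousands of ORFs. Unrelated sequences can then outrank the target for every query, and Manhattan or Euclidean distance on unnormalized vectors is the better starting point.

Here the coding regions are unchanged, so each query is looking for its own sequence. Identical sequences processed identically give the same vector and a cosine similarity of 1, apart from rounding. No competitor can exceed that score, however large the background.

1. We will extract ORFs of 30–150 residues from all six frames, retaining alternative start sites so that the catalogued form of each peptide is included.
2. We will embed the queries and ORFs with the same model settings and average over residues.
3. For each query q and ORF x, we will calculate Σqᵢxᵢ / (‖q‖‖x‖) and sort from highest to lowest.
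4. We will compare the leading hit with its query residue by residue, then record its contig, strand, start and end. Identical matches are the intended result, so they will stay in the list.
5. If several ORFs match exactly, we will report every copy and use flanking genes to identify the original locus.
6. If a query has no exact match, we will examine the start site, the contig boundaries and the assembly at that locus, since the reads already establish that the gene is present.

Laboratories have had mixed results with embedding metrics, so the analyst will check ours by comparing the final coordinates with a direct text search of the translated assembly. The table will be accepted when all 24 entries agree. It will make no claim about undiscovered relatives of these peptides, which would require a separately validated search.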